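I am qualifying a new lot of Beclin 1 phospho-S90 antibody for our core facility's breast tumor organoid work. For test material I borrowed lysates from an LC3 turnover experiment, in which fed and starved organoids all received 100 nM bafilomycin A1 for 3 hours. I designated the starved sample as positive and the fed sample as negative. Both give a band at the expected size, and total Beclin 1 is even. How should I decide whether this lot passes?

Bands like these can come from the treatment itself, because your bafilomycin exposure can trigger S90 phosphorylation without starvation. Your intended negative may be a true positive, so do not reject the lot yet. Prepare fed and starved organoids without drug and compare their phospho-to-total ratios. Alongside, run fed organoids with bafilomycin, with and without an hour's pretreatment in 5 mM N-acetylcysteine. Loss of the band with antioxidant would implicate reactive oxygen species, which needs checking because the effect is not established in organoids. Settle any remaining specificity doubts with the nonphosphorylatable S90A mutant.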